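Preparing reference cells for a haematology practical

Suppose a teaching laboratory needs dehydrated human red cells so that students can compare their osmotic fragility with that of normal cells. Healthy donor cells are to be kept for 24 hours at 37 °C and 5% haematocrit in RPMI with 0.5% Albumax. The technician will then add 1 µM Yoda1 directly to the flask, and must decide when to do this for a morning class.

Detectable dehydration takes about 6 hours in this medium, although calcium and shape change within minutes. Cells dosed just before class will therefore give ordinary curves. Rehearse the preparation, measuring fragility at 6 and 24 hours against matched DMSO controls and looking for a shift toward lower tonicity. Verify the stock and assay with fresh, washed cells in saline containing 2 mM calcium, where 1 µM Yoda1 needs only 30 minutes at 37 °C. Choose an exposure that gives a clear shift, and check hydration again when the class uses the cells.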